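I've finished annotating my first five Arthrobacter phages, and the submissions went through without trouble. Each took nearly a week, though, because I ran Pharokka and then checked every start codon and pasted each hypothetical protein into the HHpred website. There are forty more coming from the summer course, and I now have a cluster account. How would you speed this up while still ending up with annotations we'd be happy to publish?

I'd curate by protein family instead of by genome, so that you make each decision once. Run Pharokka on all forty as a cluster job array, followed by Phold, which uses structural similarity to name many of the remaining hypotheticals. Then group the proteins, including those from your five finished phages, with PhaMMseqs or MMseqs2. About 35% identity and 80% coverage is a reasonable start.

Transfer your curated functions where matches are full length and the gene context agrees. Install HH-suite and search one representative per family, building an alignment against UniRef30 before searching PDB70 and Pfam. Include the named families, since Pharokka's PHROG labels can be wrong even when the match is strong. Review hits above 90% probability, checking coverage, and leave the other unknowns hypothetical unless there is other evidence. Flag duplicates of normally single roles, such as two small terminase subunits. Override a label when structure and neighboring genes agree on an alternative, recording the original, database release and evidence. If they conflict, call the function uncertain.

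Inspect starts only where PHANOTATE and Prodigal disagree, relatives differ, or there is an overlap over about 30 bp or a gap over 100 bp. PhagesDB, Phamerator and Starterator are especially useful here, because so many Arthrobacter phages have been hand curated. If your course belongs to SEA-PHAGES, use PECAAN and follow its review requirements.

Test the workflow on your first five to see what it misses. Then fully curate one phage per cluster and compare its relatives against it, giving each a final look for missed genes, tRNAs and the tail assembly chaperone frameshift. Expect hours for close relatives and a few days for novel phages.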